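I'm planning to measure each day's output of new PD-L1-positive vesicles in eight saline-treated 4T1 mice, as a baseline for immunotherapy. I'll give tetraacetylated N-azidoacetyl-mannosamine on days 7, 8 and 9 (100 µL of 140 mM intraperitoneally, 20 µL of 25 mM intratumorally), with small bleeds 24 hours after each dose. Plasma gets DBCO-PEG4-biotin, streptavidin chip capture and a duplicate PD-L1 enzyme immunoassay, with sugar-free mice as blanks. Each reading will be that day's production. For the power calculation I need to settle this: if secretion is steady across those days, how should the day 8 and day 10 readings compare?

If each dose labelled only that day's vesicles, and the label disappeared before the next dose, steady secretion would give equal readings on days 8 and 10.

That requires the label to clear within 24 hours. Free sugar clears quickly, and many circulating vesicles are removed within minutes to hours, but the producing cells retain the label. They convert the sugar into azido sialic acid, which remains in precursor pools and membrane glycoproteins for days and can be recycled. A week between doses would allow much of this to fade, but these doses are only a day apart. Vesicles sampled on day 8 draw on one dose, whereas those sampled on day 10 draw on three. More of them will carry enough azide for capture, even if secretion is unchanged. Sugar-free mice cannot correct for this because they have no label to accumulate.

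As a rough illustration, a cellular label half-life of one to two days gives a day 10 signal about 1.8 to 2.2 times the day 8 signal, assuming that capture is proportional to labelling. Early saturation would shrink the difference, while slow incorporation would enlarge it, so the actual ratio needs a pilot. Each bleed also measures the labelled vesicles present at that moment, which depends on clearance as well as release.

For the power calculation, do not treat the three bleeds as replicates of daily production. Use one fixed endpoint, such as day 10 after all three doses, with the same schedule in every arm, and take the between-mouse variance at that point. If separate time windows are needed, use separate cohorts with identical dose-to-bleed timing, or establish the washout interval after a single dose.

With steady secretion, day 10 should read higher than day 8, plausibly by roughly twofold, because labelling accumulates.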